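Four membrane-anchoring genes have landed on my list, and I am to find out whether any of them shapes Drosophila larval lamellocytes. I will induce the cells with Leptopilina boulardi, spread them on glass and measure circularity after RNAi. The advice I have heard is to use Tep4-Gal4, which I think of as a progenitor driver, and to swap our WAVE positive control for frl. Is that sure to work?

For these cells, yes, I can rely on both choices, though neither guarantees that my four genes' RNAi lines are good. Tep4-Gal4 is active in lamellocytes as well as progenitors, and RNAi driven by it largely removes Frl and WAVE from them. Its early start may give old protein longer to decay, or its activity in mature cells may be enough. I don't need to settle that to use it.

The control swap is what protects me from throwing away a good experiment. WAVE or Arp2/3 knockdown deforms plasmatocytes but leaves lamellocytes looking normal, even with WAVE depleted. Knockdown of frl, Rac2 or Cdc42 makes lamellocytes stellate, so their circularity, 4π × area/perimeter², falls.

To guard against a weak line, I want two per gene, with staining for the target wherever we have an antibody. I will cross Tep4-Gal4 at 25°C to those eight lines, plus luciferase RNAi as the negative control and frl RNAi as the positive, and compare Atilla-positive cells after one hour on concanavalin A across three biological replicates.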